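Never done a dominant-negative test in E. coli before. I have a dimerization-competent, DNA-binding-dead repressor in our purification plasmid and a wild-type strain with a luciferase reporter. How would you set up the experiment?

I'd first test the plasmid you have. If it uses tac or T5-lac, you can keep it, provided LacI is supplied. A high-copy T7lac plasmid may also do, because it can give modest, IPTG-adjustable expression without T7 RNA polymerase, possibly enough to outnumber a scarce repressor. That won't hold for every construct, so blot cultures grown with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Compare with the native level using a repressor antibody or the same tag on both copies. Move the mutant into a vector such as pBAD if it never reaches excess or you need a tighter off state.

1. Check that the plasmid's origin and marker are compatible with the reporter, and remove bulky tags that could hinder dimerization.
2. Transform the reporter strain with the mutant, empty vector and wild-type repressor. A mutant that also cannot dimerize is a good specificity control.
3. Define full derepression with a repressor deletion or the natural inducer. You want a window of roughly fivefold or more.
4. Grow three colonies of each overnight, then dilute 1:100 into glucose-free medium where the repressor is active.
5. At an OD600 near 0.1, add IPTG (doses from your blot for T7lac, or 0 to 500 µM for tac or T5-lac), or 0, 0.002, 0.02 or 0.2% arabinose for pBAD.
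6. After two to three hours, read luminescence in white plates, normalize to OD600 and confirm expression by Western.

A dominant negative should raise luminescence above empty vector at the same dose, possibly even uninduced, while extra wild type should maintain or deepen repression. If nothing changes, check solubility and try a stronger promoter, since the mutant usually needs to be in excess. Intermediate arabinose doses can induce only some cells, so use tac if you need a smooth titration.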